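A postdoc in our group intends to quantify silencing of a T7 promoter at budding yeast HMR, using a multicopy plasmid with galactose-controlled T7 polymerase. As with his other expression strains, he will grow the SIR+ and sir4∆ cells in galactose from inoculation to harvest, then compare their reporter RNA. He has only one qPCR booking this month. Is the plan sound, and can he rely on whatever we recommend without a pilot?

Growing in galactose throughout is customary, but here it shrinks roughly 200-fold early repression to roughly 2.5-fold, for unknown reasons. He should pre-grow in selective 2% raffinose, add galactose to 2%, harvest at two hours, and divide sir4∆ by SIR+ RNA after ACT1 normalization.

That approach is established for his setup and needs no pilot. Strong two-hour sir4∆ signal and equal polymerase induction still need confirming, which these same cultures allow. Continuous growth cannot be trusted without a matching side-by-side result. He should spend his booking on timed samples and report the time.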